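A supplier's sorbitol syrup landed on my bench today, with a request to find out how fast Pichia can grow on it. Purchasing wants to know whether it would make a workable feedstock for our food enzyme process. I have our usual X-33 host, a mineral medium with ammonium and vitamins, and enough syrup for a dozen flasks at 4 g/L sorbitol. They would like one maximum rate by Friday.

If growth is sluggish, I could blame the syrup for a fault in the host. Despite its wild-type billing, X-33 makes histidine poorly because of His4 C557G. Both my starters and my test flasks therefore get L-histidine at 40 mg/L. I don't know how much this matters on sorbitol, so I'll include zero and double doses, compare exponential ln(OD) slopes, and report the rate where extra histidine stops helping. Any claim about wild-type Pichia will need Y-11430 (CBS7435), since GS115 passed more than 70 other mutations to our host.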